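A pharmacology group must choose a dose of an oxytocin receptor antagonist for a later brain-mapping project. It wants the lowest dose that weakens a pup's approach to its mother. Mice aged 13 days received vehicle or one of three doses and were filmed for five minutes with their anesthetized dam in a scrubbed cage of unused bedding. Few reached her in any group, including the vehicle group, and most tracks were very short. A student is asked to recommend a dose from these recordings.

**1. Do the recordings justify choosing a higher dose?**

No, they cannot support any choice. Control latencies are already at the cutoff, leaving no room to detect weaker approach. Most pups of this age may freeze on wholly clean bedding, probably because it is unfamiliar, and the dam's scent alone is not enough to prevent this. A dose that merely altered fear could also appear to alter attachment.

**2. What should change before the doses are compared again?**

The entire floor should smell of home. Reserve soiled bedding from each litter's cage, and evenly mix 30 cc with 100 cc of clean corncob for each trial. Between pups, empty, clean and dry the cage, then lay another portion of that litter's mixture.

**3. When can the student make a recommendation?**

The recipe has limited support, so a pilot must first show that most untreated pups from several litters reach the dam. The student can then rerun all doses under fixed settings, censoring nonarrivals and accounting for litter. The best candidate is the lowest dose that reduces approach without increasing separately scored immobility.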